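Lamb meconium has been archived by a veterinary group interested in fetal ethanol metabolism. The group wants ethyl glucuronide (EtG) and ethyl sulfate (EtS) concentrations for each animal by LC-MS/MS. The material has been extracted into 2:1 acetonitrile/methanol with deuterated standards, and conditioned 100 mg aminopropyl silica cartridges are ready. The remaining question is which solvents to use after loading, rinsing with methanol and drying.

The usual approach picks an eluent from pKa values, which ignores where the matrix goes. A peak reflects both the analyte and whatever enters the ion source alongside it. Methanolic ammonia neutralizes the sorbent's amines, releasing analytes and impurities together. Methanol with 5% formic acid likewise releases impurities with EtG.

Separation therefore needs a second source of retention. In acetonitrile, EtG and meconium impurities remain bound even with ammonia present, plausibly through hydrophilic interactions, while EtS leaves. So first collect EtS in 1 mL of 5:95 ammonium hydroxide (25%)/acetonitrile.

What remains differs in the acid strength needed to release it. Impurities leave with 1 mL of 1% formic acid in methanol, a selectivity established only after ammonia. Discard that and a 1 mL methanol rinse, dry for 3 minutes, and collect EtG in 1 mL of 3% formic acid in methanol.

Since ammonia and formic acid form a signal-suppressing salt, evaporate the eluates separately.

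This behavior is known for human meconium and may shift in lambs. Trace both analytes through all fractions of spiked lamb material, reducing the acid wash if EtG escapes early.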